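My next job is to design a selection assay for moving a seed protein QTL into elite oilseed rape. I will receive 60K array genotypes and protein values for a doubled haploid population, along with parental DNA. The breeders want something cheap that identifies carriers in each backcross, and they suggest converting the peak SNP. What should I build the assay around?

Before converting anything, I will search the unfiltered calls for neighbouring markers failing together in one parent and about half the lines, then test that block's presence against protein. At one known locus, a tidy SNP conceals a C segment replaced by an A duplicate, so I could be designing against DNA one parent lacks.

Given a block, I will check for relative read depth near zero on C and two on A, then sequence both junctions. Backcross carriers are heterozygous, and junction assays may confuse them with homozygotes, so I will validate on known heterozygotes before release.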